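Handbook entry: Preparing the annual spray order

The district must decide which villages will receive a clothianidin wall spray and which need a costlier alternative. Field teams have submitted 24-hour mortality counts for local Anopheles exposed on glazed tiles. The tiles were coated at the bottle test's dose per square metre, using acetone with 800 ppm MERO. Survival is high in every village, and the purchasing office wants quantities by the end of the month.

1. Withhold these counts from purchasing. Insecticides needing MERO can be roughly 10 to 200 times weaker on tiles, so even susceptible populations may survive.
2. Establish a tolerated MERO level, trying 2000 ppm alone first, because it strongly affects clothianidin's tile potency.
3. Calibrate susceptible mosquitoes in that diluent across 0.006 to 500 mg/m² in fivefold steps, since the shift is uncertain. Retest villages at twice the dose killing 99.9%.
4. Switch products only where standard bottles, with susceptible controls, confirm resistance, because tile doses remain provisional.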